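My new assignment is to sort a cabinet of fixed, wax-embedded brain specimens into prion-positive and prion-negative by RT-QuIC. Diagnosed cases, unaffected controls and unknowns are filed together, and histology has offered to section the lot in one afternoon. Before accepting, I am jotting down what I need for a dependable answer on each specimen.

I must insist on two unused blades per block, one to shave off the face and one to collect sections. Suspect specimens get recut likewise, since transferred prions can survive a retest that random signal fails.

Heavy loading tempts me, as dewaxed brain amplifies even at 10⁻² to 10⁻³. But so can negatives, depending on the laboratory. Once carry-over is excluded, I'll compare dilution series from known positives and dozens of matched controls, then score everything at the single dilution that best distinguishes them. I'll try 10⁻⁴ tissue first, a thousandfold dilution of 10% homogenate.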